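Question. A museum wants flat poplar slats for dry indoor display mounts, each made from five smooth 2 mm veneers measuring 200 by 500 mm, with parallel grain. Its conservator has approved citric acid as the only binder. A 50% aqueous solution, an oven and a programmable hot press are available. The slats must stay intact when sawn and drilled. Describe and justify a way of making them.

Model answer. Swelling in water is a common objection to such laminates, but these will stay dry indoors. The important feature is that the binder converts the surfaces being joined into the adhesive. Rules of thumb developed for a separate glue layer, including coating both sides for safety, are unreliable guides to treatments of that kind.

In these slats, the acid will esterify the poplar's own polymers. Pairing two fully coated faces causes severe delamination in this wood, so the seemingly careful method would risk slats that split under the saw. This is known from qualitative observation and cannot be deduced from the chemistry, as its cause is undetermined.

Each joint should therefore unite one coated and one uncoated face. Spray 13.4 g of solution, equivalent to 134 g/m², onto one side of four veneers. Mark those sides and dry at 60 °C for six hours. Stack with the marks upward and lay the untreated veneer on top. Press at 180 °C, using 1.5 MPa for 5 minutes, 3 MPa for 10, 1.5 MPa for 2.5 and finally 0.5 MPa for 2.5.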